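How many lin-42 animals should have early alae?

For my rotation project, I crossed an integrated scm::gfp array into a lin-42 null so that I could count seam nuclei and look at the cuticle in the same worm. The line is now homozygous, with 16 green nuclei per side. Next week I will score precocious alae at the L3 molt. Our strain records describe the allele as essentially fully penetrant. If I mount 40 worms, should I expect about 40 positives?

Alae penetrance depends on the whole strain, including its reporter. In a lin-42 null, scm::gfp can all but abolish precocious alae, so expect only a few positives, possibly none. Your 16 nuclei offer no reassurance, because the count stays normal while the alae disappear.

The simplest fix is to count nuclei in your green line and score alae in the unmarked parent by DIC, which needs no fluorescence.

To measure the marker's effect, hatch both strains onto plentiful food at low density, since starvation also suppresses the phenotype. Roughly three quarters arrest young, so plate well over 160 eggs for each set of 40. Pick animals at vulval invagination, after following a few to confirm that this marks their L3 molt. Record alae as absent, partial or complete, then compare the any-alae and complete-alae fractions between strains with Fisher's exact test.

If both readouts must come from one worm, test elt-5::his-24::mCherry the same way. It appears to spare the phenotype, whereas mlt-10::gfp removes most of it. The evidence comes from a single null allele, so let your own comparison decide.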